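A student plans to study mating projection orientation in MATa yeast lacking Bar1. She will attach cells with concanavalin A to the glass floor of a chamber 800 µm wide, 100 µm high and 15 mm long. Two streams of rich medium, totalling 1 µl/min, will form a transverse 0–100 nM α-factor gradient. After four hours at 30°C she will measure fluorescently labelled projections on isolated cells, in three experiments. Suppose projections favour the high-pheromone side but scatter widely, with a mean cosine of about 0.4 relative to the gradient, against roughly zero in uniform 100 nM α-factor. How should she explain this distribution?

She should interpret it as real but imprecise chemotropism, since random orientation gives a mean cosine of zero and perfect alignment gives one.

A 5 µm cell sees a difference of only roughly 1 nM across itself. Much of the gradient also nearly saturates its receptors, whose dissociation constant is several nanomolar, with no Bar1 to lower the concentration. Noisy sensing and a wandering polarity site therefore scatter the projections.

Could flow steer them instead? Wall shear is tiny, roughly 0.01 Pa, and acts perpendicular to the gradient, so it would not favour the high-pheromone side. The uniform control's lack of bias agrees, leaving pheromone as the directional cue.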